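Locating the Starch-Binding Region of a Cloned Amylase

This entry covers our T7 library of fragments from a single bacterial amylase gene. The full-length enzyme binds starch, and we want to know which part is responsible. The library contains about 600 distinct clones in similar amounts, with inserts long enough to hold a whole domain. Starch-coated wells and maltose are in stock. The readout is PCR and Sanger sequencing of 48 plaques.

Most people would pan for three rounds and then pick plaques, and that is the right plan for this library. It fails when a binder starts at something like one in 10⁸, because a gain of 10- to 15-fold per round then requires six or seven rounds. Here each clone starts near one in 600.

1. Confirm the schedule using rounds = log(target odds / starting odds) / log(enrichment per round). Going from odds of 1/599 to 1/9, which is 10% of the pool, takes about two rounds at tenfold. That rate is only a rough guide, and the third round allows for one as low as about fourfold.

2. Apply at least 2 × 10⁶ phages. This supplies roughly 3,000 copies of each clone, so that none is likely to be lost by chance.

3. Block with 3% BSA for two rounds and 5% skim milk for the third. The change discourages clones that stick to the blocker.

4. Bind overnight at 4°C in round one and for two hours at 37°C afterward. Wash six times with Tween-containing buffer and three times without to remove unbound phage.

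5. Elute with maltose for an hour at 37°C to compete binders off the starch. Titer an aliquot, amplify the rest, and keep some of each lysate so that any round can be revisited.

6. Pick 48 plaques after round three. A clone at 10% has a better than 99% chance of appearing in a sample this size.

7. Sequence recurring inserts and align them to the gene. Their shared segment marks the candidate binding region.

8. Purify that segment and test it on starch, because enrichment alone does not prove binding.

There is no reason to schedule further rounds, which could thin out the overlapping fragments that define the region.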